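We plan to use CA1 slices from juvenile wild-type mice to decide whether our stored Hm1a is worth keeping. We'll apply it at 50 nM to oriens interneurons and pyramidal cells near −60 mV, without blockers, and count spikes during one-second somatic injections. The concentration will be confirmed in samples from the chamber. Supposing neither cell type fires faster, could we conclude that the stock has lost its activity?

Peptide sticking to the tubing would be the usual suspect, but your chamber samples take care of that.

What troubles me is that you would be judging a reagent through a test that exercises only part of its target system. If the reagent strengthens an early stage and the test feeds in after it, active and inactive material can look alike.

Somatic injection probably leaves out the amplification that dendrites give to synaptic input. A count over a whole second can also overlook the few millivolts that settle whether a borderline input succeeds. Fully active Hm1a can leave these firing rates unchanged, so your result wouldn't establish decay, and you might discard a good stock.

To detect its activity, drive the cells synaptically at about 50% spike probability. Place an electrode on the Schaffer collaterals, and tune it for each cell to give four to six spikes from ten shocks at 1 Hz. Add the peptide and repeat with the intensity unchanged. Use groups of cells, because ten trials per condition leave a standard error of about 0.22 on one cell's change.

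Active peptide raises the probability by roughly 0.3 in oriens interneurons. It also raises it in wild-type pyramidal cells with inhibition intact, so a response there is no sign of contamination. Run fresh peptide and time-matched vehicle alongside, and reject the old stock if it behaves like vehicle while the fresh one raises spike probability.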